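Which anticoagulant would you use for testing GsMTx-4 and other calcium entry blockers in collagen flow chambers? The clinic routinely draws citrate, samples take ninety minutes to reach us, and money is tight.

I'd keep the clinic's 3.2% citrate and recalcify just before perfusion, with PPACK to block thrombin. Citrated blood travels well, but its free calcium is too low for a fair test of entry blockers. You only spend PPACK on the blood you actually run.

Transport it at room temperature, avoiding pneumatic tubes, and finish within four hours of the draw. Preincubate each aliquot with blocker or vehicle for about ten minutes at 37°C. Then add PPACK to 40 µM, followed by CaCl2 to 7.5 mM and MgCl2 to 3.75 mM, mix gently and perfuse straight away. This restores roughly physiological free levels. Keep PPACK frozen in small aliquots in dilute HCl, because it degrades quickly at neutral pH.

If the clinic will fill a tube you supply, hirudin is the best alternative, since calcium stays normal throughout. I'd use it to confirm your key result in a few donors. Heparin is cheaper, but it can activate platelets and might bind the positively charged GsMTx-4.

GsMTx-4 can also partly inhibit the ATP-gated channel P2X1, which supports thrombus growth. To exclude that contribution, block P2X1 with 1 µM NF449 and compare both drugs against NF449 alone. If NF449 alone matches vehicle, check whether P2X1 has desensitised in your citrated blood or the antagonist has failed.

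Before using any peptide, run one recalcified vehicle sample for the full perfusion time. If you see fibrin strands or clogging, try fresh PPACK and check that it goes in before the calcium.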